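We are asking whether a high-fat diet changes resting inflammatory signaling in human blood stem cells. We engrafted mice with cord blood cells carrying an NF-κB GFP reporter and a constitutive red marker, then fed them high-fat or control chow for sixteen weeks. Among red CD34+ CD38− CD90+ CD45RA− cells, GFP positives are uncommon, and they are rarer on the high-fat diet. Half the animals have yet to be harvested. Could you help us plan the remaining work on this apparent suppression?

The share of reporter-positive cells in a stem cell gate depends both on how often cells light up and on how long they stay there. For rare positives, it is roughly the detectable activation rate divided by the sum of the GFP loss rate and the excess exit rate of activated cells. If the diet makes activated cells differentiate sooner, that share can shrink while signaling grows. Mild chronic activation might also never cross your threshold.

I would use the remaining animals in this order.

First, give priority to endogenous measurements, since they decide the direction of the effect. Measure phospho-p65 (Ser536) in fresh human stem and progenitor cells, pooling if necessary. In stem cells collected regardless of GFP, measure IL6 mRNA with human-specific primers, along with surface IL-6R and TLR4.

Second, compare reporter frequencies in stem cells and CD90− multipotent progenitors from each graft. A stem cell shortfall seen only with high-fat feeding would fit selective departure.

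Third, incubate paired aliquots for eight hours with or without 200 ng/ml LPS and 1 µg/ml Pam3CSK4, adjusting these starting doses on control cells. Poor induction in the diet group would suggest a silenced reporter or an impaired pathway.

Fourth, seed 500 GFP+ and 500 GFP− stem cells from each group separately in human methylcellulose medium. Transfer 5,000 cells to new plates after twelve days, having piloted these mouse-derived conditions. Express the deficit as 1 − (GFP+ secondary colonies / GFP− secondary colonies).

Call the effect suppression only if endogenous activity is lower. If it is higher, preserved induction and a greater deficit on the diet support depletion of activated stem cells. The precedent is thin, coming from aging in a single mouse reporter line, so your construct may behave differently. Only tracing the cells would demonstrate that they leave.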